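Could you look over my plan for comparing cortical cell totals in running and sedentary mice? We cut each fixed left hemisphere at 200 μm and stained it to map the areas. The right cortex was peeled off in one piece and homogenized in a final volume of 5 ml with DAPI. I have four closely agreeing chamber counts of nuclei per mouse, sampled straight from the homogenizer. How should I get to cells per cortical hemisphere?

Multiply each mouse's mean concentration, in nuclei per ml, by 5 ml, allowing for any dilution made for counting. Then compare the groups, using one total per animal.

Counts can run 25-30% low when cortex is sectioned and dissected into many fragments before homogenization, and those counts need calibration against an intact hemisphere. Your sections were used only for mapping. The cortex you counted entered the homogenizer in one piece and never went through that handling, so a correction would inflate your numbers. Report the totals as calculated, with your dissection boundaries.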